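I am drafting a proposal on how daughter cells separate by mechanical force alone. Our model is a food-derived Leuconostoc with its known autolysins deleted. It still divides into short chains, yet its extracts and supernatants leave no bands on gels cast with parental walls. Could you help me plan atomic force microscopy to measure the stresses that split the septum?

Your proposal assumes that no hydrolase remains, which those gels cannot show. Normal walls may stay intact despite limited cleavage. Before booking the microscope, rerun the samples against autoclaved cells of a derivative with verified lower cross-linking, using similarly processed parental cells as controls. Retain your genetic background, as foreign walls may resist the enzyme. Test stripped and unstripped preparations, since wall polymers can be required or inhibitory.

Evidence for this approach is limited to one enterococcal hydrolase. A band would give you a candidate to pursue, while continued blanks would justify only "none detected".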